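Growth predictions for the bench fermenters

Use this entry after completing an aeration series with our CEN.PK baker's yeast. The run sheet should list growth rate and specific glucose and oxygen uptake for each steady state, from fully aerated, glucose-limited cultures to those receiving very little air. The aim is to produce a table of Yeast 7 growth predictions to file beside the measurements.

1. Fix r_1714 and r_1992 at the measured glucose and oxygen uptakes, entered as negative numbers. Glucose alone cannot capture the onset of fermentation.

2. Set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` for every culture. This step is essential even with both uptakes fixed. The reaction is an unsupported mitochondrial aspartate transporter, and a loop through it exaggerates growth at high glucose-to-oxygen ratios.

3. Maximize growth with the reaction open and closed, then plot predicted minus observed growth against that ratio. Correlation alone hides errors of scale. Expect improvement mainly at the high end.

4. If predictions there remain high, run parsimonious flux balance analysis on the worst culture, minimizing summed absolute flux at optimal growth. Inspect unusually large exchanges and internal fluxes far above uptake, because loops that persist are probably contributing to growth.

5. Compare each loop reaction with its protein's documented role. Close unsupported reactions one by one and recalculate the whole series, so that each effect is identifiable.

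6. Adjust ATP maintenance only afterward, since an earlier fit can disguise a network error.

This procedure is untested for anaerobic runs. For those, first check that the model can grow on your medium.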